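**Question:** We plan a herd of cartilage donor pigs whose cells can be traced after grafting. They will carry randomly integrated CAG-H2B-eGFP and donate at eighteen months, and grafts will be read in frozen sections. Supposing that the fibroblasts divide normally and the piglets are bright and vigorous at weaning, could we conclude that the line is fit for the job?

**Best answer:** Losing fluorescence in paraffin is the usual worry, but your sections are frozen.

I'd look instead at making a working cellular protein in bulk for life, while judging its safety in infancy. If a surplus does harm slowly, early checks pass regardless. Your surplus is a tagged histone, and weaning could give you false confidence in donors that never reach donation age.

So no. CAG-H2B-eGFP pigs can start life normally, then develop lameness, tremor and ataxia at three to five months, requiring euthanasia. Overexpression is probably responsible, though that's unproven.

Instead, knock a promoterless IRES-H2B-eGFP into the 3′ untranslated region of ACTB, preserving actin's coding sequence, stop codon and polyadenylation signal. Heterozygous cells are about half as bright, which is ample, and the design gives healthy breeding adults. Confirm that GFP matches DAPI in cartilage, and watch gait in founders and offspring well beyond five months before calling the line fit.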